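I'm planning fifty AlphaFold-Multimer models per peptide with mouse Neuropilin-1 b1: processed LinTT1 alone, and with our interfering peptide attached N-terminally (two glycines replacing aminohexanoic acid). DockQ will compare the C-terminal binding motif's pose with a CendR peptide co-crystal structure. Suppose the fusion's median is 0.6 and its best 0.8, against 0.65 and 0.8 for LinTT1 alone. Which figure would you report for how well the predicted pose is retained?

The two summaries answer different questions. The best DockQ among fifty models is selected using the crystal structure, so it shows only that a close pose was sampled at least once. Equal sampling does not make that selection cancel: a peptide that rarely docks well can reach the same maximum as one that usually does. The median better describes the typical prediction.

The glycine linker is another difference between the constructs. Two glycines approximate the length and flexibility of aminohexanoic acid, and they sit away from the C-terminal arginine that anchors binding. Substantial disturbance would require contacts with the pocket or occlusion of the motif, which is unlikely to arise from this substitution. Any disturbance is also already included in a median difference of only 0.05. Mismatch with the reference peptide should affect both constructs similarly, provided the same motif and receptor residues are scored.

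The figure to report is the median DockQ of 0.60 for the fusion against 0.65 for LinTT1 alone, with the spread of each. Both are in the medium-quality range, indicating that the predicted pose is largely retained. The 0.8 values can be added, labelled as best of fifty. These scores describe modelled geometry and do not measure retained affinity.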